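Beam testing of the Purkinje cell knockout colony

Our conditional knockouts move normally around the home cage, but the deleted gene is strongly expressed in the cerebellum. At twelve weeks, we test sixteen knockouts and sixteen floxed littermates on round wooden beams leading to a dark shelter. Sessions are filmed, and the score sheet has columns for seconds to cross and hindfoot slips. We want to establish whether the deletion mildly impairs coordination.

Make the proportion of trials actually walked a main outcome. A knockout may crawl to the shelter on schedule, leaving both existing columns looking normal.

1. Train for two days, then film three trials each at 12, 10, 8 and 6 mm. Keep all four, because genotypes may separate only on the middle beams or only on the last.
2. Have a blinded scorer assign walk (belly raised, paws on top), crawl (belly dragged or sides clasped) or fail (fall, jump or rescue). Fixed definitions limit bias.
3. Calculate walked trials over attempted trials, retaining failures so that struggling mice still count.
4. Count mice that walked at least two of three trials, since repeated trials are not independent. Compare genotypes per beam by Fisher's exact test, requiring p below 0.0125.
5. Tabulate times and slips over the central 70 cm by style. Other labs report mixed results, so see whether crawls really match walks for speed on the same beam.
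6. Check body weight, hanging wire performance and ladder stepping pattern, because crawling can have causes besides poor coordination.

Report no detected impairment only if style, failures, slips and times are all similar on challenging beams.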